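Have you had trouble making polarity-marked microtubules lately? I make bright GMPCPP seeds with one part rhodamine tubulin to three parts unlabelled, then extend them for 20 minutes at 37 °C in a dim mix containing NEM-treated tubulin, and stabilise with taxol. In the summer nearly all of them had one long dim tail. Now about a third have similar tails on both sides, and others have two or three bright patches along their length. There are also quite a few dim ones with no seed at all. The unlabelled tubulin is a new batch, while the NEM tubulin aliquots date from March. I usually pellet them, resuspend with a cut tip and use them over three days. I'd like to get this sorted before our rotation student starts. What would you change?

My best bet is that the March NEM tubulin has stopped blocking minus-end growth effectively, which would explain the two tails. The new tubulin may also polymerise more readily, giving seedless microtubules and overwhelming the NEM tubulin. Multiple bright patches suggest end-to-end annealing during storage.

I'd make these changes, in order:

1. Make fresh NEM tubulin. Treat about 100 µM tubulin containing GTP with 1 mM freshly dissolved NEM for 10 minutes on ice, then quench with 8 mM mercaptoethanol for 10 minutes. Snap-freeze single-use aliquots and store at −80 °C.

2. Clarify the new tubulin with a cold spin, around 100,000 g for 10 minutes, and remeasure its concentration. Try extending at 10, 15 and 20 µM, starting with roughly equal NEM tubulin on top. Use the lowest concentration that gives useful tails, since that limits spontaneous nucleation.

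3. Prepare them daily and keep them dilute at room temperature, which limits annealing. Warm the extension mix briefly before adding seeds, because cold disassembles them, and add taxol only after growth.

4. Skip pelleting if your assay allows, and wash out free tubulin in the chamber. Resuspension can snap off dim tails, while taxol can nucleate leftover tubulin, so dilute well when adding it. If you must pellet, use a warm glycerol cushion.

To separate the causes in an afternoon, compare old and fresh NEM tubulin with both unlabelled batches, if any old stock remains. Image before taxol, after pelleting and again next morning. Fewer double tails with fresh NEM tubulin confirms the main problem. Seedless microtubules present from the start indicate nucleation, a later increase implicates taxol or breakage, and patches accumulating overnight indicate annealing.

Before the student starts, validate a batch by kinesin-1 gliding, where the minus end leads, aiming for at least 90% correct. Have them score only microtubules with one seed and clearly unequal ends. If marking stays unreliable, establish polarity directly with fluorescent kinesin after each recording.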